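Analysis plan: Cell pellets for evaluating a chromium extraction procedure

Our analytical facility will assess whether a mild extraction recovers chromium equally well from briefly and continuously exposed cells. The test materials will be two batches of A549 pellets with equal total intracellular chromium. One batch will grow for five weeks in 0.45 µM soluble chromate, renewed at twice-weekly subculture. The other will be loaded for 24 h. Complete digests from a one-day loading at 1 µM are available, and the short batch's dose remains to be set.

The continuously exposed batch will define the target, and it will be measured before the short batch is dosed. We will not derive the target by projecting first-day uptake forward. Such projections assume unchanging uptake per cell and predict a rise, whereas subcultured A549 cells can hold steady at approximately one third of the 24 h concentration, even with renewed chromate and depressed growth. A severalfold mismatch would confound extraction recovery with chromium content.

1. A two-week pilot will be sampled weekly and extended if no plateau is evident. Harvest density, medium volume and the interval since dosing will be fixed.
2. Intracellular concentration will equal the chromium in a complete digest divided by the product of cell number and mean cell volume. Values for unexposed cells will be subtracted.
3. Calibration will anticipate enrichment over the medium of about 60- to 100-fold for continuous exposure and about 260-fold for one day. Standards will centre on the digest equivalent of 40 µM and cover approximately 10–400 µM.
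4. The provisional loading dose will be 1 µM × pilot concentration / one-day concentration. We anticipate roughly 0.15 µM, well below the continuous dose.
5. Cultures at the pilot's harvest density will receive 0.05, 0.1, 0.15, 0.25 and 0.45 µM for 24 h. The production dose will be interpolated from these, since proportionality is uncertain below 1 µM and equalising density may lessen the difference.
6. Sister cultures from both batches will be digested at the final harvest. Recoveries will be compared only after the match is confirmed.
7. Cells will also be sampled one day after renewal and just before the following renewal to detect fluctuations. Spent medium will be assayed for depletion.

The enrichment factors are poorly replicated and serve only to position the pilot. They will not be assumed for other cell lines, nondividing cells, particulate chromates, other metals or different feeding schedules.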